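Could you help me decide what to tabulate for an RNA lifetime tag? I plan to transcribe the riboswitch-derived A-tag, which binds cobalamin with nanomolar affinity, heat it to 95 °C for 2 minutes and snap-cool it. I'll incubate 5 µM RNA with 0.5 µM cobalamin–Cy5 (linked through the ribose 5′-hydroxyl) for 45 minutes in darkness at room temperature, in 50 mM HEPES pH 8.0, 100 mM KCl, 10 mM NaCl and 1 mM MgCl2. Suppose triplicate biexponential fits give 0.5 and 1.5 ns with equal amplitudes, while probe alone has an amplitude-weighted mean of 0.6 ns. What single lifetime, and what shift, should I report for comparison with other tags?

Your two components can be averaged in two common ways, and the choice needs to match your free-probe value. The amplitude-weighted mean is 0.5 × 0.5 + 0.5 × 1.5 = 1.0 ns. The intensity-weighted mean is 1.25 ns, because the longer component supplies three quarters of the photons. Subtracting your amplitude-weighted 0.6 ns from that would mix definitions and give a misleading shift of 0.65 ns.

The main physical question is whether the 0.5 ns component is unbound probe, since it lies close to the free-probe mean. If so, your average would reflect partial occupancy as well as the tag itself. But with 5 µM RNA and 0.5 µM probe, even a dissociation constant of 100 nM gives about 98% binding. Misfolding after snap-cooling could reduce the active RNA, but roughly 93% would have to be inactive at that affinity to leave half the probe free. That is unlikely after 45 minutes in potassium and magnesium, and the ribose 5′ linkage should be compatible with binding. Two components are unsurprising for a fully bound probe, since tethered Cy5 can sample different environments and distances from the cobalamin quencher, so I would not assign them to free and bound populations.

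I would tabulate an amplitude-weighted mean lifetime of 1.0 ns and a shift of +0.4 ns from the 0.6 ns probe alone, which is about a 1.7-fold increase. Put the component lifetimes, equal amplitudes, buffer and temperature in a footnote, and compare against amplitude-weighted values for the other tags.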